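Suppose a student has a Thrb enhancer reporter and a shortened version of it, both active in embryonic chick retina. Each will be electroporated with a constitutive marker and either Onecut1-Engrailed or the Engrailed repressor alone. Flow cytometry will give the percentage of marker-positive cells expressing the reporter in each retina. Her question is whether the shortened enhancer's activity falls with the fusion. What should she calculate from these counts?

Start with what one retina supplies. If N cells carry the marker and n of those express the reporter, its score is p = 100 × n/N. Counting only marked cells allows for differences in how many cells took up DNA.

Both groups receive the same reporter, marker and repressor domain. They differ in whether the Onecut1 portion is attached. The effect of using the fusion is therefore estimated by

F = (mean p with fusion) / (mean p with repressor alone).

Now consider what F can support. An F above 1 would be insufficient for a claim of specific upregulation, because in chick retina this fusion raises several enhancers about 2- to 4-fold, including an unrelated bipolar-cell one. That claim would require unrelated enhancers tested under both effectors.

This student, however, is asking whether activity falls. A shared rise cannot create a fall, whatever causes the rise, so the repressor-alone group supplies all the comparison she needs. She should calculate F and its confidence interval across replicate retinas, with no extra references, and conclude that the shortened reporter falls if the interval lies wholly below 1.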